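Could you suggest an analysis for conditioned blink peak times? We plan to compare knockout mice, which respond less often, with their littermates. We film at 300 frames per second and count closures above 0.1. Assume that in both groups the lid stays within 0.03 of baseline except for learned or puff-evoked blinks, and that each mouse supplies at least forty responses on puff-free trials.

Your groups differ in a trait besides the one you want to score, and such traits can leak into a comparison. In fungus-infected Arabidopsis, for instance, the least stunted families can be the most colonised, probably because developmental speed affects both.

For blinks, the leak comes through small random movements that cross 0.1. They take up more of a poor learner's detections and make its timing look bad. But that needs random movements big enough to be counted, and yours stop at 0.03. Your knockouts will supply fewer responses, all of them real.

Use the ordinary analysis. Take stable-baseline, puff-free trials above 0.1, and find each peak in a window extending past the expected puff. Average by mouse, and report the genotype difference with its confidence interval, alongside response frequency.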